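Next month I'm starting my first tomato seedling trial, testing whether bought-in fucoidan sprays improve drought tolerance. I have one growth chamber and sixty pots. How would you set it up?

I'd cross three sprays with two watering regimes, giving ten pots per combination. Use a control and fucoidan at 0.1 and 1 g/L as starting doses, each under well-watered and drought conditions. The watered plants let you separate drought protection from a general growth boost. If you're comparing two products, use each at its label rate instead. Check the ingredients, because any added fertilizer needs matching in the control.

Buy one lot for the whole trial and confirm now that it's rich in fucose and sulfate, using lot-specific composition data or an outside lab's sugar and sulfur analyses. Powder sold as fucoidan can be largely glucose-based carbohydrate or mannitol, so you could be testing the wrong substance. A quoted molecular weight doesn't establish identity. If you can't check, report it as "sold as fucoidan, identity unverified," with the lot number.

Sow about ninety seeds of one variety and transplant the sixty most uniform seedlings into one-liter pots containing equal weights of the same mix. Set the chamber to 25 °C days and 20 °C nights, with 16 hours of light at around 300 µmol/m²/s and 60% humidity. Arrange ten blocks of six pots, one per treatment, with positions randomized and individual saucers.

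At three to four true leaves, spray until evenly wet, then repeat a week later. Include 0.02% Tween 20 in every spray, including the control. Spray outside the chamber with the soil covered to prevent drift and root uptake.

Start the drought two days after the second spray. Weigh pots daily, keeping watered ones at 80% of the mix's water-holding capacity and droughted ones at 35 to 40% for two weeks. Calculate those targets beforehand from soaked, drained and oven-dried mix. Simply withholding water is easier and suits a survival screen, but bigger plants dry their pots faster and can look less tolerant.

Make shoot dry weight your main outcome, drying at 65 °C to constant weight. Also record water use, leaf relative water content and wilting, scored blind at the same time each day. Analyze with a two-way ANOVA plus block, using log dry weight. A spray by watering interaction, with proportionally less growth lost in sprayed plants, is your evidence of tolerance.

This month, rehearse the drought on a few spare seedlings. Aim for clearly reduced growth and mild wilting without killing them.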